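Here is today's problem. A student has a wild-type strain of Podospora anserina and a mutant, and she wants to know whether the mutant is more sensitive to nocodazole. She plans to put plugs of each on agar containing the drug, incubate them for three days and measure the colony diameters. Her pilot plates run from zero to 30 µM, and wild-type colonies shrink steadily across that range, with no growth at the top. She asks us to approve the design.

Some of you will want to raise her doses, because you remember that Podospora bundles can withstand 175 µM and take about 350 µM to clear. But when does that matter? It matters when you mount cells, film within minutes and need the microtubules to be gone already. Even then, laboratories disagree, and you should check with fluorescent tubulin.

She is measuring growth over three days. A drug can slow a colony without immediately removing every bundle, and her plates already span the response. So we approve the design.

She should pour a twofold series across that range, with equal DMSO in every plate, including the drug-free ones. She should inoculate replicate plates with equal plugs from growing colony edges. After subtracting the plug diameter, she divides growth at each dose by that strain's growth on solvent alone. Then she compares the concentrations that halve growth, adding lower doses if the mutant needs them. A reproducibly lower value means that the mutant is more sensitive. Hundreds of micromolar would just give her empty plates.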